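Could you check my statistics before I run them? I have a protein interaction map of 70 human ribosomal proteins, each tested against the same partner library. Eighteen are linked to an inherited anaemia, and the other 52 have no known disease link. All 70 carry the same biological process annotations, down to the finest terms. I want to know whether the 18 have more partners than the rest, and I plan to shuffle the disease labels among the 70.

Go ahead with the shuffle. Random controls mislead when disease genes concentrate in functions that have distinctive network positions of their own. You would then need controls swapped, gene by gene, to the same functional composition. Here all 70 genes have identical annotations, so every shuffled set already has that composition.

Calculate the difference in median degree between the groups, shuffle the labels 10,000 times, and report the fraction of shuffles giving an absolute difference at least as large. Interpret the result as an association within these ribosomal proteins.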